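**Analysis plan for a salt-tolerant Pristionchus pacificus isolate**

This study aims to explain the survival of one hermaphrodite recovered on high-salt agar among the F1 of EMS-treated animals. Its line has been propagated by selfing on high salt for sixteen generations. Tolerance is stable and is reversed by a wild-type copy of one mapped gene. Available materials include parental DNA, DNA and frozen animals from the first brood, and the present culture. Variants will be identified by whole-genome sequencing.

The primary comparison will be between the first brood and the parent. The founder could have carried two interacting recessive mutations, each heterozygous. Propagation could since have fixed one that works alone when homozygous and eliminated another in an essential gene. The present culture will therefore serve only as a reference, and absence from it will disqualify no variant.

We will accept heterozygous and homozygous missense, nonsense, splice and frameshift calls. We will impose no narrow window around an allele fraction of 0.5 and will include essential genes. Mapping will shorten the list. Because RNAi is unreliable in this species, we will test the remaining candidates by genome editing.

We will first recreate the rescued gene's allele and assay both zygosities. If heterozygotes reproduce the founder's tolerance, the search will end. Otherwise, we will score large numbers of double and single heterozygotes at the original salt concentration. Since partner loss has little documentation, we will claim an interaction only if the doubles alone survive. Lethal alleles will be balanced where possible and genotyped after thawing.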